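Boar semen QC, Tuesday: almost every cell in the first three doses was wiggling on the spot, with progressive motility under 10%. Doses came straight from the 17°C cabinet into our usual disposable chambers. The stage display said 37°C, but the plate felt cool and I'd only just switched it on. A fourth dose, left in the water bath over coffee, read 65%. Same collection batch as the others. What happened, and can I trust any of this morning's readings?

The first three doses were almost certainly read too cold. Boar sperm stored at 17°C often just wiggle until they've had time to warm up, and a cool plate wouldn't have helped. The display was probably showing the set point, or a sensor that warms ahead of the surface. The fourth dose had both the water bath and a stage that had caught up.

Mark the first three readings as invalid, but don't reject the doses. The 65% is more believable, though I'd repeat that too, because its warming time was uncontrolled and it's close to typical acceptance limits.

For the rerun:

- Give the stage 20 to 30 minutes, with chambers and tips warming alongside, and confirm 37°C with a surface probe.
- Gently invert each dose to resuspend it, take 1 to 2 ml and return the rest to the cabinet.
- Warm each aliquot in a capped tube at 37°C for your SOP's time, or 15 to 20 minutes if it has none. Some long-term extenders need nearer 30. Stagger the tubes so they all get the same time.
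- Mix, load, let the drift stop and read within a minute or so. Count at least 400 cells across two loadings.

If all three come up near the fourth, temperature explains it and you can judge the batch on the repeat values. If they stay low, try another ten minutes of warming, then check a drop on a plain warm slide. Good movement there points to the chambers, particularly if heads are sticking, so try another lot. Poor movement in both suggests real damage, so hold those doses and check the cabinet log and their shelf position for chilling below about 15°C.

Repeat anything else measured before the stage warmed up, although concentration and morphology results should stand. If the whole fourth dose went into the bath, don't return it to stock. Adding the probe check and a timed warm-up to the QC sheet should prevent a recurrence.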